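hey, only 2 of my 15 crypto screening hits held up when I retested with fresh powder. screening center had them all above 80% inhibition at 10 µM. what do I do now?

Move ahead with the two, since that's a fairly ordinary confirmation rate. Get dose responses, mammalian cytotoxicity and LC-MS purity on both.

Before dropping the other 13, request the center's original stocks and test them beside your powders from about 0.1 to 50 µM, using their strain, medium, inoculum, incubation atmosphere and readout.

- If neither works, suspect screening noise or readout interference. Check their raw plates for edge effects, and drop those that don't repeat.
- If only their stock works, suspect an impurity, breakdown product or wrong identity or concentration, and run LC-MS.
- If both work, your original assay conditions explain it, so change one at a time.

Check that your powders dissolved fully, too. If you scored visible growth, remeasure by OD, because 80% inhibition can still look turbid.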